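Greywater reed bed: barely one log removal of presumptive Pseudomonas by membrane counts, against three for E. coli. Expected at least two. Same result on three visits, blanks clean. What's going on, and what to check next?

Most likely Pseudomonas is growing in the bed. It thrives in root and gravel biofilms, so low net removal is plausible, and three logs for E. coli argues against short-circuiting. Presumptive counts may also include environmental species that mask better removal of P. aeruginosa.

1. Identify 10 to 20 colonies each from inlet and outlet by MALDI-TOF or species-specific PCR, then recalculate removal for confirmed P. aeruginosa. Growth at 42 °C is a useful screen. If you use RAPID'P. aeruginosa agar, include brown-tinged colonies, which are often the target, and screen by restreaking directly onto that agar at 41.5 °C, where P. aeruginosa regrows but many lookalikes fail.
2. Sample directly at the bed exit and after any pipework or storage. A downstream rise indicates regrowth there, so clean it and reduce standing time.
3. Run extra dilutions, since crowded inlet membranes understate removal.

If P. aeruginosa persists at the bed exit and reuse involves spray or contact, add UV or chlorination near the point of use.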